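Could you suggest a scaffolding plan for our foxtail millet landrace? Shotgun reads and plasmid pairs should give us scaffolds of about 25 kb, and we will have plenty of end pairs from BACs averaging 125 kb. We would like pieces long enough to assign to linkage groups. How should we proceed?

Run BAC-only linking as a trial. In rice assembled with RePS, inserts four to six times the scaffold length can almost double the span despite dense ends, so check for that risk in millet. Compare gap-inclusive span with an independent genome size, and confirm that most sequence is placed in consistent local order. If it passes, keep it. Otherwise, first join scaffolds using a close relative's draft, even a fragmented one, after checking collinearity. Borrow order, orientation and rough gaps, never bases. Lacking a relative, try 40 kb fosmid pairs. Then add the BACs and recheck.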